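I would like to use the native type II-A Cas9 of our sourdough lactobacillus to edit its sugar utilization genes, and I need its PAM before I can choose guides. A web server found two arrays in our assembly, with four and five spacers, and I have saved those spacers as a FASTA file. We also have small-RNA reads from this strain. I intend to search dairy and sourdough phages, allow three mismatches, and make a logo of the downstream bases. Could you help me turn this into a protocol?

Your FASTA file needs checking first. With so few repeat copies, a server can underestimate the repeat's length and attach the missing piece to every spacer. A piece of k bases adds roughly 0.75k mismatches, so just four would typically use up your allowance. Cas9's PAM lies 3′ of the protospacer, so extra bases at that end would also make your downstream window start too late, however wide it is. How common this is remains unclear, but step 2 will show whether it affects you.

1. Extract both arrays with neighboring DNA and group them by repeat family. Take their direction from your RNA reads, as the server's guess may be reversed.

2. Line up the distinct spacers flush left, then flush right. For each column, divide the count of the commonest base by the number of spacers. Several consecutive values near one at either end indicate repeat sequence, and the point where they drop defines k. This is the decisive step. Ignore a lone conserved position.

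3. Reassign those k bases to the adjacent repeat, extending the outermost copy by the same amount even if it diverges. Verify that internal copies match one another and any characterized relative. Keep the original boundaries if the ends vary and the repeat is full length.

4. If the arrays are neighbors, inspect the intervening DNA by alignment for degenerate repeats and missed spacers.

5. Search the corrected set against phages and plasmids, omitting CRISPR arrays. Count mismatches only after extending each alignment across the whole spacer. Collect about ten bases on both sides from the strand matching the spacer, collapse redundant targets and draw both logos.

6. Look for a motif close to the 3′ end, backed by several independent spacers. If it appears upstream, recheck orientation. If mismatches gather at one end, return to step 2.

Confirm the candidate with a plasmid interference assay before ordering editing guides.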